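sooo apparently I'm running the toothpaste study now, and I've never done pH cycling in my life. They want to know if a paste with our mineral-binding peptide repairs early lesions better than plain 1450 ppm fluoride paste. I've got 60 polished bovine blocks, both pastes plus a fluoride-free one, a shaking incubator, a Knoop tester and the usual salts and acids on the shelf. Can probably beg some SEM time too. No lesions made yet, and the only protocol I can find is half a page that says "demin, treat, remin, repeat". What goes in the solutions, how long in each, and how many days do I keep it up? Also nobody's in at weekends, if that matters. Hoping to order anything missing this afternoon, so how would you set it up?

I'd run ten treatment days at 37 °C, leaving blocks refrigerated and humid over weekends.

- Demineralizing solution is 2.2 mM each of CaCl2 and KH2PO4 in 50 mM acetate, pH 4.6.
- Remineralizing solution is 1.5 mM CaCl2, 0.9 mM KH2PO4, 130 mM KCl and 20 mM HEPES, pH 7.0.
- Varnish a sound reference strip, then demineralize for roughly 48 hours, piloting six blocks to confirm they stay indentable. Allocate 18 per paste, balanced by hardness.
- Daily, give two minutes in fresh 1:3 paste/water slurry, two hours' demineralization and another slurry treatment, remineralizing otherwise. Rinse between steps and use fresh solutions, 20 mL per block.

Compare percentage Knoop recovery (50 g, five indents at sound, lesion and final stages). Order HEPES and acid-resistant varnish, and check the peptide paste's fluoride matches.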